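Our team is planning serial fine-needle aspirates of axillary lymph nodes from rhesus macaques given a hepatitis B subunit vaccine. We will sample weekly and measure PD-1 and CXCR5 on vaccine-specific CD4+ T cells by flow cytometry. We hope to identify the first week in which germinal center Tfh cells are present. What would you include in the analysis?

Include Bcl6 mean fluorescence intensity and germinal center (GC) B cell counts. In mouse influenza, PD-1^hi CXCR5^hi cells precede GCs and carry just intermediate Bcl6, so surface gating gives a premature date. Labs' findings conflict, and this isn't established in macaques, so compare pre-GC and peak aspirates under identical settings, with naive and intermediate-gate cells as references. Keep your usual gate if it fills only after GCs arise. If earlier cells have peak Bcl6, take the week from the GC evidence. If their Bcl6 is intermediate, choose the week when it has risen and GCs are evident.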